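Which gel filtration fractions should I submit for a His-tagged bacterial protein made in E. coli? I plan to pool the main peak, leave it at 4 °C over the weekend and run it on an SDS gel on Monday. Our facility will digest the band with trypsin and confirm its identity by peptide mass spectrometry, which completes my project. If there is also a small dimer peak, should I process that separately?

The main peak is enough, and your schedule is fine.

Small peaks deserve separate, immediate attention when the goal is crystals. A bacterial protein has been reported to crystallize only from its initially minor dimer, and to become less able to crystallize in the fridge even while that dimer accumulates. Someone in that position should screen each peak fresh, and test a little aged dimer against fresh before relying on it.

Your sample, however, is going to be denatured and cut into peptides. Identification rests on matching those peptides to the expected protein, and it depends on neither the original oligomeric state nor the ability to form a lattice. Even if some monomer pairs up over the weekend, it will yield the same identifying peptides.

Use clean tubes and gloves to limit keratin contamination, and give the facility your construct details, including the tag. Ask for the search to include E. coli proteins, as usual. Pool the main peak, refrigerate it, and cut out the band of the expected size on Monday.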